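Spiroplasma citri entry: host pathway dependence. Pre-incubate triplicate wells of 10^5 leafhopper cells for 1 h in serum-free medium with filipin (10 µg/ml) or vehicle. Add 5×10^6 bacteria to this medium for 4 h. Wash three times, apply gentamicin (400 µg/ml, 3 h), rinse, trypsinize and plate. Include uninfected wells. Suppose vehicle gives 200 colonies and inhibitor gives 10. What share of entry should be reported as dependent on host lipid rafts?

Report no share from this experiment. Colony recovery fell by 95%, but that loss cannot be assigned to host lipid rafts.

Filipin disrupts membranes by binding sterols. Most bacteria lack these, but S. citri has no cell wall, requires sterol and incorporates a great deal into its only membrane. Here the bacteria spend four hours in 10 µg/ml filipin, a membrane-damaging concentration, without serum to bind the drug. Direct killing is therefore likely, and it affects only the inhibitor wells. Since the assay counts survivors, it could produce the whole fall from 200 to 10 even if entry needed no rafts. Uninfected wells cannot reveal this.

Incubate bacteria alone with filipin or vehicle for four hours in the same medium, then dilute and plate to measure killing. Repeat the entry assay with host cells pretreated and thoroughly washed before infection. Confirm that those cells remain attached and impermeable, since filipin damage could admit gentamicin. Only a reduction that persists with bacteria and host cells intact would support sterol-dependent entry.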